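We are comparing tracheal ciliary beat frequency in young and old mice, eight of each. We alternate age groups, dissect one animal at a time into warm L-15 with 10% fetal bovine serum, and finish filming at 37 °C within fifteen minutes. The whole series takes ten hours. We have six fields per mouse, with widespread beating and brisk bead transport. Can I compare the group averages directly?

The usual approach is to compare mean frequencies, which can mislead when tissue has waited for different lengths of time. Over hours, cilia slow in glucose-free salts and speed up by roughly a third with glucose, and they also accelerate in complete medium. Here, however, every trachea is filmed within fifteen minutes of dissection. Your day is long, but no sample waits long enough for that drift to develop. Keep your medium and go ahead. Average the six fields for each mouse, compare ages with Welch's t-test, and report the difference with its confidence interval.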